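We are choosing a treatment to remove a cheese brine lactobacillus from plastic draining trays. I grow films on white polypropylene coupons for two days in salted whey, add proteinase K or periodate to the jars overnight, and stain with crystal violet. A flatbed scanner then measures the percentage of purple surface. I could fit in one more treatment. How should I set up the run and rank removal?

Give the spare place to DNase I. A lactic acid bacterial film of this age may depend on extracellular DNA, and DNase can lower staining even when added to salty spent medium.

Purple area alone cannot rank removal. Protease and periodate can make staining darker and wider, possibly because the film slackens and takes up more dye while staying on the surface. Your scanner would score that as extra biofilm. This explanation is unproven, and many strains do disperse, so allow for either direction.

1. Pair every treatment with its full buffer, including any detergent, and prepare cell-free coupons for both.
2. Stain some coupons when dosing begins, since the film may keep developing overnight.
3. Scan with fixed settings and one threshold, recording intensity as well as area.
4. Divide the blank-corrected treated value by the blank-corrected buffer value.
5. Recover and count attached cells from parallel unstained coupons.

Let those counts decide the ranking. More purple without more cells suggests changed staining or rearrangement. If DNase lowers both, DNA probably helps build or anchor the film.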